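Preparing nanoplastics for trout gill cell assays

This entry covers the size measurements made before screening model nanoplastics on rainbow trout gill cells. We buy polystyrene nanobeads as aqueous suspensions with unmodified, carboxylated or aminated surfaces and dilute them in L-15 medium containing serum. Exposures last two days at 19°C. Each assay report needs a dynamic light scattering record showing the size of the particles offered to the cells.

1. Read each stock in water. Polydispersity below approximately 0.08 indicates that it hardly needs dispersing.
2. Split each dilution in medium into a vortexed sample and a sonicated sample, then read both promptly. This is the essential check, because sonication can generate aggregates of aminated beads at settings harmless to the others. Include medium alone, since serum also scatters.
3. Abandon sonication if only that sample broadens. Troubleshoot medium, concentration and stock if both are poor. Near-neutral zeta potential is insufficient reason to blame serum, as vortexed beads may still be single.
4. Adopt each type's mildest reliable treatment giving one principal peak near nominal size and polydispersity of about 0.2 at most. Unequal aggregation changes dose and can masquerade as surface toxicity.
5. Look for predominantly single beads by electron microscopy, because scattering overweights scarce clusters.
6. Dose aminated beads freshly mixed, and reread all types after two days at 19°C. Later aggregation affects how endpoints are interpreted.
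7. Repeat the split for new products or media. Support comes from a single set of mammalian culture conditions, so L-15 may behave differently.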